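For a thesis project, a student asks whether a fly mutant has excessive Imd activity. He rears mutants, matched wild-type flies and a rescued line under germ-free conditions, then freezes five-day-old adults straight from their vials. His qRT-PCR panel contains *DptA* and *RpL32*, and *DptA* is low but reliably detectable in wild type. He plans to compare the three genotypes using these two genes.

**When can Diptericin give a misleading negative?**

It can fail when strongly induced, as it is six hours after a large inoculum of *Providencia rettgeri*. Losing an inhibitor may then leave it unchanged while *Attacin D* increases. Some challenges also bring Toll input to a transcript, obscuring regulators that repress only Relish-driven expression.

**Does this student need a different panel?**

No. His flies were germ-free and frozen without any challenge, so wild-type *DptA* is far below full induction and there is no infection to recruit Toll. Diptericin is a sensible reporter of raised basal activity.

**How should he analyze and check the data?**

He should subtract the *RpL32* Ct from the *DptA* Ct for each biological replicate, subtract the wild-type mean of that difference, and report 2^(−ΔΔCt). An increase that disappears in the rescued line supports basal derepression caused by the mutation. Reporter performance is not consistent across labs, so before trusting a flat result, he should verify that his assay detects a genotype known to have elevated resting Imd activity.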